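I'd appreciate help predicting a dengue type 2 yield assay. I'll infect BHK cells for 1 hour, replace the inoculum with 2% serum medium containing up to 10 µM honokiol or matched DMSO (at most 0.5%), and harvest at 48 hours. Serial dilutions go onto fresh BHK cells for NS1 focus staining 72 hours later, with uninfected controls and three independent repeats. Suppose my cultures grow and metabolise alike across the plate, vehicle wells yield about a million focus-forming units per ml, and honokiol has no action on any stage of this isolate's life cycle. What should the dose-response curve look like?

Let's trace what differs between a honokiol well and its vehicle partner. Both receive the same virus for the same hour, before any compound is added. Both then spend 48 hours in the same serum and DMSO concentrations, so any solvent effect should cancel in the ratio.

Our first concern is the host cells. Honokiol can be cytotoxic, and 2% serum leaves more of it unbound than full growth medium does. Sick cells would make less virus, mimicking an antiviral effect. But even a twofold drop would require losing roughly half the productive capacity of the monolayer, and our cultures grow and metabolise alike across the plate. A subtler host effect that reduced virus production would count as an action on the life cycle, which we have also excluded. Toxicity therefore gives us no reason to bend the curve.

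The other difference is that honokiol travels with the harvested supernatant onto the titration cells, where it could in principle suppress foci. At a million focus-forming units per ml, a 0.1 ml inoculum gives about 100 foci at a thousandfold dilution and 10 at ten-thousandfold. Our highest dose has then fallen to at most 10 nM or 1 nM. Carryover would need to impair focus formation or staining at a thousandth of a concentration that left the producer cells healthy and infection unaffected, which is implausible.

We should expect a flat curve, at about a million focus-forming units per ml, or 100% of vehicle, all the way to 10 µM. Individual titres may scatter by roughly twofold, but there should be no consistent trend with dose, and uninfected controls should show no foci. There will be no IC50 to fit, so we would report no inhibition up to 10 µM.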